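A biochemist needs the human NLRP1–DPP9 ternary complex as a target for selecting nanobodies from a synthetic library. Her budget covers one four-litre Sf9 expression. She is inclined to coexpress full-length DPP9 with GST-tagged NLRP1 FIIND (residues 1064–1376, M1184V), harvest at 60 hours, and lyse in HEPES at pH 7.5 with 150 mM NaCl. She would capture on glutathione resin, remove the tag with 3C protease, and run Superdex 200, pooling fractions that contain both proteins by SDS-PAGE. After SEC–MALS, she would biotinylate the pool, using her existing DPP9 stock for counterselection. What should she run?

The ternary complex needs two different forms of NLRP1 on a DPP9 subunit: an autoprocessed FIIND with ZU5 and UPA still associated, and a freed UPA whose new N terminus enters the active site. Which step in her plan would produce the second form? M1184V favours cleavage, but cutting the backbone within a folded domain need not separate its halves, and the first form is itself an example of the halves staying together. Human cells free UPA by degrading the N-terminal portion of NLRP1. Nothing in this expression is designed to do that to an isolated FIIND, and capture through GST selects for molecules that have kept ZU5. She therefore risks making only a binary complex, which would still show both proteins on a gel.

Her single expression should supply the missing component directly. She should coexpress DPP9 and GST–FIIND with SUMO joined directly to UPA at residue 1213, letting the cells' SUMO proteases uncover the N terminus that enters the active site. Purification can then proceed as planned. Experience with this assembly is mixed across labs, so before biotinylation she should use SEC–MALS to confirm a species heavier than that from a small control made without added UPA.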